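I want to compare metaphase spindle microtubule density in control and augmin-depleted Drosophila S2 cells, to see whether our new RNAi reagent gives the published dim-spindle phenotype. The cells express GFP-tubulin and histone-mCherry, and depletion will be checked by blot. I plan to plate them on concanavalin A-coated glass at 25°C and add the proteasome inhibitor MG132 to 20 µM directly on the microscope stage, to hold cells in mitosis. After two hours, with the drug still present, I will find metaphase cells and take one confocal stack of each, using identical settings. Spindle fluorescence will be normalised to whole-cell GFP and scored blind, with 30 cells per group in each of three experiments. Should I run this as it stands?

Your measurement registers how concentrated GFP-tubulin is in the spindle relative to the cell as a whole. Dividing by whole-cell GFP deals with the variable expression of S2 cells, so the question is what else could dim a spindle, or hide a real loss of microtubules.

The two-hour arrest is the first candidate, since it might give depleted spindles time to catch up. However, most spindle microtubules turn over within seconds to a few minutes, so density reflects a continuing balance of nucleation and loss. Augmin contributes to that nucleation throughout metaphase, and extra time does not replace it. Stable kinetochore fibres may mature during the arrest and narrow the gap somewhat, but I would expect the deficit in the bulk of the spindle to remain. The same turnover limits the effect of cells having spent different times in metaphase. Both groups receive MG132, and blocking degradation cannot restore a protein that has already been depleted and whose message is still being destroyed.

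Next is whether you will be looking at comparable cells. Concanavalin A flattens S2 cells and can hinder cytokinesis, but you image before that stage, and 25°C suits them. Histone-mCherry lets you identify metaphase independently of spindle brightness. Requiring aligned chromosomes may exclude the most severely affected cells, which would understate the phenotype, but could hardly create it. Bleaching should be small and matched with one stack per cell.

Spindle shape matters a little more. Augmin-depleted spindles can be longer, so summed fluorescence over a larger spindle could conceal a lower density. Mean intensity within the spindle avoids this. Soluble GFP-tubulin will still contribute and compress the difference, but a visibly dim spindle should remain measurably dim.

Finally, the blot will distinguish failed knockdown from knockdown without a phenotype, and three blind experiments of 30 cells per group are reasonable for an effect of the size you are trying to reproduce.

None of these risks calls for a different design, so yes, run it as it stands, taking spindle fluorescence as mean intensity rather than the summed signal.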